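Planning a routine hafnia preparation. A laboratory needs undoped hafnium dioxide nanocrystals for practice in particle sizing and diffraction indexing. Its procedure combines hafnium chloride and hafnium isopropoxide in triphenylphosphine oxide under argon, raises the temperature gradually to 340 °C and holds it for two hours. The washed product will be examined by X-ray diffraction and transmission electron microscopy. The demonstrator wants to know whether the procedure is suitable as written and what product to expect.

Heating history matters when these precursors react in trioctylphosphine oxide. In that solvent a gradual ramp gives monoclinic rods, probably through early nucleation, while dropping the premixed solids into liquid already at 340–390 °C gives tetragonal dots.

The solvent here, however, is triphenylphosphine oxide. It gives monoclinic prisms by either route, and hot addition makes essentially no difference to their size or shape. Handling powder over a very hot flask would bring extra risk without benefit, so the ordinary ramp should be used.

Weigh the moisture-sensitive precursors in a glovebox and combine them with the solvent. Heat with stirring under argon, using a shield and venting the flammable, corrosive vapors into the hood. Complete the hold, then cool and wash the product as the procedure directs.

Index the diffraction pattern against monoclinic hafnia, allowing for the broad peaks of small crystals. Measure the length and width of a few hundred particles from several areas of the grid. Monoclinic prisms are the normal result of this preparation and will serve the exercise well.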